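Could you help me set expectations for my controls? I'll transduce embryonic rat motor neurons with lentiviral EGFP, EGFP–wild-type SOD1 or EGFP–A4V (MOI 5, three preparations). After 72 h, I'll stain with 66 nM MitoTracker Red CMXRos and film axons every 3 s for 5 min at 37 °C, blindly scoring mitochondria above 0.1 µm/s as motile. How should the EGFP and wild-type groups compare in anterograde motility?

The comparison depends on whether extra wild-type SOD1 disturbs transport beyond any effect of transduction and EGFP. Wild-type SOD1 can become harmful with heavy, prolonged overexpression, but it is much more stable than A4V. Three days at MOI 5 is unlikely to produce enough misfolded protein to impair movement appreciably.

Lentiviral delivery could also give a different baseline, or a different size of mutant effect, from plasmid transfection, since expression levels and cell stress differ. However, all your groups receive the same delivery method and MOI. To separate the controls, one viral stock would have to be substantially more toxic or more strongly expressed, which you would probably notice in axon morphology or EGFP brightness. There is no particular reason to expect that here.

Expect the EGFP and wild-type groups to have similar anterograde motility, with any difference falling within the variation between preparations. As a rough guide, perhaps 10 to 25% of mitochondria will move anterogradely, although the absolute figure depends on the culture and scoring. Any A4V defect should appear as a reduction relative to both controls, with wild-type SOD1 as its closest comparator.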